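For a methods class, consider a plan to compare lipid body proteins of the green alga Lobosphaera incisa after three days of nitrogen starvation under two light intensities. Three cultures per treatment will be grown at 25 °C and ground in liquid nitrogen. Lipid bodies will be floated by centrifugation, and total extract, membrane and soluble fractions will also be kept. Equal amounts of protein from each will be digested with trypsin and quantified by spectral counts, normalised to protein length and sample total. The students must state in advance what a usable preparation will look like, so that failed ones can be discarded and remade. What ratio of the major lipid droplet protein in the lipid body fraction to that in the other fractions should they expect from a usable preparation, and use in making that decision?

It is tempting to demand something like tenfold enrichment, since the major lipid droplet protein belongs on lipid bodies. Before we discard anything on that basis, let's ask whether a good preparation could miss it.

Protein length cancels when we compare the same protein across fractions, and equal loading takes care of yield. But we are then comparing shares of total protein. If this protein made up 20% of the lipid body fraction and 1% of the extract, we would get 20/1, or twentyfold. If it made up 5% of the extract, an equally pure preparation would give 20/5, or fourfold. Those numbers are only illustrations, but starved cells are rich in lipid bodies, and light could change that starting share. A fixed cutoff could therefore reject one treatment preferentially.

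Would the membrane or soluble fraction be a safer denominator? Grinding may rupture droplets and send their coats into the pellet, or leave tiny droplets that fail to float. The marker could then be plentiful elsewhere even when the floated layer is clean. Spectral counts also saturate for abundant proteins, while counts near zero make ratios unstable. Three replicates won't remove those biases.

So we can expect the protein to be prominent in the lipid body fraction and probably enriched, but these facts don't support a numerical ratio, and we shouldn't use one to discard preparations. I am confident of that, though unsure how large the enrichment will be.

We should instead have the students define a usable preparation as one showing abundant Nile red-positive droplets with little debris, with Rubisco and light-harvesting proteins depleted relative to its own total extract. As a precaution, we should run one trial preparation at each light intensity and fix the tolerances before the class starts. The droplet protein ratio then gets reported as a result.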